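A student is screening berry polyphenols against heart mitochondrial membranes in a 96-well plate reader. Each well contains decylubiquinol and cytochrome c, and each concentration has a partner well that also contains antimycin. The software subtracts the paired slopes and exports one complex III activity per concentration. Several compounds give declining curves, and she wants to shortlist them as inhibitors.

**1. Why is the usual ranking by exported activity unsafe?**
Polyphenols can transfer electrons themselves, raising the antimycin well's rate without changing its partner's. The difference then shrinks as though the enzyme were inhibited.

**2. Why doesn't matching concentrations fix this?**
The side reaction shares the enzyme's substrates, so it may run faster when the enzyme is blocked.

**3. What should she examine before shortlisting?**
She should plot total rate, antimycin rate and their difference together against concentration. Falling totals with stable backgrounds support inhibition. Steady totals with climbing backgrounds suggest interference.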